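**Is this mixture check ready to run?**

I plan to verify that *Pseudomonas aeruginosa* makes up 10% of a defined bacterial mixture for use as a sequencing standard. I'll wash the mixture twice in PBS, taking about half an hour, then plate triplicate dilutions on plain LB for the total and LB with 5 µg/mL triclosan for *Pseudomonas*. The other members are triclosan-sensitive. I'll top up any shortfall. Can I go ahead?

**Best answer**

You're relying on a trait known from growing cells to hold after a period without nutrients. Physiology lags behind a change of surroundings, so that assumption can fail. In yeast, the ADH2 promoter works strongly after growth on ethanol but poorly when cells switch to ethanol on running out of glucose, possibly through limited protein synthesis.

Your washes supply the history, and only the selective plates supply the challenge. The numerator could shrink while the total holds, leading you to top up a correct mixture.

So change the plan first. Thirty minutes in PBS can cost roughly a quarter to four-fifths of this species' colonies on LB-triclosan, although the cells stay viable. The loss is unexplained and varies with strain and apparently density. Wash and dilute entirely in cool LB, working quickly, and confirm with the pure strain that selective and plain counts agree. Alternatively, keep PBS and select on Vogel–Bonner minimal agar without triclosan, after checking that your other members cannot grow there.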